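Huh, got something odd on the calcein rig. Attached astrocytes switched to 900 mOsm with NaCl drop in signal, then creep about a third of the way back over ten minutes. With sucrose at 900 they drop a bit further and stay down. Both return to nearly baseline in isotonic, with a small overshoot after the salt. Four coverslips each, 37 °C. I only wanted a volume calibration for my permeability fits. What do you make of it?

That looks like regulatory volume increase. In NaCl, the cells take up salt and water follows, and the extra solute explains the overshoot in isotonic. Sucrose shrinks them without adding external ions, leaving a less favourable gradient for uptake.

Use sucrose for your calibration. Take plateaus at roughly 300, 450, 600 and 900 mOsm, with isotonic returns to correct for bleaching and dye loss, and plot F/F0 against isotonic osmolality divided by test osmolality. Measure the osmolalities, since a mismatch could contribute to sucrose's deeper drop.

Fit permeability from sucrose steps too, checking that bath exchange is much faster than shrinkage. If you need NaCl, fit only the first few seconds. To confirm the mechanism, try 10 µM bumetanide, which should reduce the creep and overshoot if NKCC1 is responsible.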